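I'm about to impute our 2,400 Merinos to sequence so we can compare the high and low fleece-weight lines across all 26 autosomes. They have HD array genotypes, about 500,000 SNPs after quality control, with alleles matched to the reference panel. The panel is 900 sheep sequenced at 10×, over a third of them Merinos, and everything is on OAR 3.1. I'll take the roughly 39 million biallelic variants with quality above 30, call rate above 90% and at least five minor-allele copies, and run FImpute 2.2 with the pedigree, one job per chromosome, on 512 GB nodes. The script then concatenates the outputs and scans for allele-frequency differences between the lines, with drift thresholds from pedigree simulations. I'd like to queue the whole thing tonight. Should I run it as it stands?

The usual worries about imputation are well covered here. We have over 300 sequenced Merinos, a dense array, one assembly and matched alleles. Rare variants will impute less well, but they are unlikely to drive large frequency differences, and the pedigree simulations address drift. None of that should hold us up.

Our filters judge variants one at a time, so could a whole bad region pass them? Where reads from duplicated segments pile onto one reference copy, differences between the copies can look like common, well-supported variants. Array markers tend to be dropped in such places. We could therefore have stretches with a great deal to impute and little to guide it, and drift thresholds make no allowance for the resulting errors.

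That gives us reason to suspect local inaccuracy, but no warning of a crash. It took an experiment to show that one such stretch can make FImpute abort an entire chromosome. On OAR 3.1 the known offender is 70 to 74 Mb of chromosome 10, while the MHC, at about 25 to 28 Mb of chromosome 20, runs but imputes badly. The evidence for the abort is narrow, and our panel may differ.

So we shouldn't run it as it stands. Let's first count sequence variants and array markers in 1 Mb windows, which takes minutes, and flag those rich in variants but poor in markers against their chromosome's median. We remove the chromosome 10 block from reference, targets and map, report it as untested, and queue tonight. Concatenation should wait for all 26 outputs, and line differences in flagged windows remain unconfirmed.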